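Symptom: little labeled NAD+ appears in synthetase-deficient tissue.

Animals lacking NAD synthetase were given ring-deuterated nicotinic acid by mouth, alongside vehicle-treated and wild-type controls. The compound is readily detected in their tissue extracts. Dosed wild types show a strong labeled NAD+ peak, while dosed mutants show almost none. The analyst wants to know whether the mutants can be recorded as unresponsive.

Possible cause: The dose may be supplying NAD+ that carries no label. BST1 can replace the deuterated base of nicotinic acid riboside (NAR) with the tissue's own nicotinamide, giving nicotinamide riboside (NR), which needs no synthetase.

Test: Convert every NAD+ peak from M+0 to M+4 into an amount per tissue mass, correct for natural abundance, and sum them. Subtract the mutant vehicle mean from the mutant dosed mean, both for this total and for M+0 alone. Attach confidence intervals, then examine labeling in NAR, NR and nicotinamide.

- If the total is unchanged and its interval is narrow, record no appreciable expansion.
- If the total rises, M+0 explains the gain, and labeled NAR and unlabeled NR both increase, record a response consistent with base exchange.
- If unlabeled NAD+ rises without those riboside changes, leave the route open. Slower consumption could be responsible.

Caution: Support for this bypass comes from sparse mouse data. It is most plausible after large doses in BST1-rich tissue. To verify it, check whether the gain vanishes in animals lacking both enzymes.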